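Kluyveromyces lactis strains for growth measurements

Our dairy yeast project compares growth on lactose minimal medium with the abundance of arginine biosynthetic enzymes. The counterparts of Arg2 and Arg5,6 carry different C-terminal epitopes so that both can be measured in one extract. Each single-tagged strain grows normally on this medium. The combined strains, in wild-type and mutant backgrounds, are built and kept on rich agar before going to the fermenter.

1. Test each finished combination beside its untagged and single-tagged controls. In Saccharomyces cerevisiae, these tags can together cause arginine auxotrophy, although cleavage should leave Arg2's kinase partner untagged. Known contacts therefore cannot clear a pair. That evidence covers one background, so K. lactis needs its own test.
2. Include every genotype, because mutations can change which pair fails.
3. Spot washed cells in tenfold steps from OD 0.5 on rich, minimal, and minimal plus 1 mM arginine agar. Rich agar alone hides the requirement.
4. Check whether only the double fails on minimal. Arginine rescue identifies the pathway. If only mixed amino acids rescue, omit each in turn and confirm that the required set suffices.
5. Count liquid doublings as log2(final OD / starting OD), then redilute in minimal medium, since reserves can fund one or two.
6. Verify with independent isolates to exclude stray mutations.
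7. Retag and retest failing pairs, or use the singles. Supplementing leaves the defect in place and can suppress the pathway.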